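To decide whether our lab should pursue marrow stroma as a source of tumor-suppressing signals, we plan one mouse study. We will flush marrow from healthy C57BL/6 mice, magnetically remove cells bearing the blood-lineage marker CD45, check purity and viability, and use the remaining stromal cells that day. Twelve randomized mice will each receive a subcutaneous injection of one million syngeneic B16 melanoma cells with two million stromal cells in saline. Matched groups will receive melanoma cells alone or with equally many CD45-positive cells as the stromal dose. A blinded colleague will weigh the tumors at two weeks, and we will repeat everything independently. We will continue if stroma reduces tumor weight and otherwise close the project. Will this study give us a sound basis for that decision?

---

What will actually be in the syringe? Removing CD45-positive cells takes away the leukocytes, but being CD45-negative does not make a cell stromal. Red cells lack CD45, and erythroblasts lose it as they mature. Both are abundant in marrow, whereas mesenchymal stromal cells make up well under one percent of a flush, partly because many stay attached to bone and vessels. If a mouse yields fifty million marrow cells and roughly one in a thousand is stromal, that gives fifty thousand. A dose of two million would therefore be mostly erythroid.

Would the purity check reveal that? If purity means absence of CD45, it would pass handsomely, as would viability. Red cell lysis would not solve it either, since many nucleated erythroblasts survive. I would therefore be cautious about naming the active cell, although the mixture can still be tested for activity.

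Is two million the right amount to test? The whole project hangs on that single dose. A mixture could contain populations with opposing effects, but that does not tell me whether more or fewer cells would work better. The direction comes only from limited experimental evidence on such preparations: fresh CD45-depleted marrow tends to restrain melanoma at about one cell per ten tumor cells, with the benefit fading at equal numbers and disappearing at twice as many. Nobody has established why, and laboratories do not all agree, so I would treat this as a risk to test.

My answer is no, because a negative result could reflect too many cells. I would add groups receiving 100,000 and one million depleted cells, holding melanoma at one million, and judge chiefly by the lowest dose against equally many CD45-positive cells. I would also measure the erythroid share by Ter119 staining. I am confident this makes a fairer test, though less sure suppression will appear.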